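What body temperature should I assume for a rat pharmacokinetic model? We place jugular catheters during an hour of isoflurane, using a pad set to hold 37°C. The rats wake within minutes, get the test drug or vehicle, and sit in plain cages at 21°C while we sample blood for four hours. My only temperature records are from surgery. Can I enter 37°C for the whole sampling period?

Allow first for a drop after the pad is removed, to around 34.5°C about 45 minutes after waking, with rewarming over a few hours. Expect it in vehicle rats too. Isoflurane clears fast, but thermoregulation can lag behind, so a constant 37°C would misdescribe your early samples. Depth and timing vary with strain and room, so check yours with implanted loggers reading every five minutes. If you need normothermic kinetics, put each cage half on a 37°C mat for about six hours and verify that the rats stay warm.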